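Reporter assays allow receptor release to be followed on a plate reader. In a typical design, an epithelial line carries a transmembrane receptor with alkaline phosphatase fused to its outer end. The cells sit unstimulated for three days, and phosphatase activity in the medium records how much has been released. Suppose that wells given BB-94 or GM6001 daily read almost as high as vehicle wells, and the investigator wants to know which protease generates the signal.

Most people would first strike out the metalloproteinases and screen other drug classes. That risks discarding the right enzyme, because both compounds can miss much of the ADAM17-dependent shedding that proceeds over days at rest. Changing the detector does not remove this risk. Nor does showing that the drugs block a brief, phorbol-induced response from another substrate.

Make stable depletion the deciding test. Establish two independent ADAM17 shRNA populations, with non-targeting, empty-vector and untransduced controls, and verify protein loss before and after a 72-hour collection. Express medium phosphatase activity per cell, then compute 1 − (knockdown ÷ non-targeting control) across at least three biological replicates. For support, overexpress TIMP-1, TIMP-2 and TIMP-3 individually against empty vector, monitoring caspase-3 for apoptosis. ADAM17 predicts inhibition by TIMP-3 only.

A fall with both shRNAs establishes dependence. Exclusion requires strong depletion and an estimate precise enough to rule out a meaningful fall. Evidence for the drug discrepancy is limited, so keep inhibitor wells on the plate to learn whether it applies to your reporter.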